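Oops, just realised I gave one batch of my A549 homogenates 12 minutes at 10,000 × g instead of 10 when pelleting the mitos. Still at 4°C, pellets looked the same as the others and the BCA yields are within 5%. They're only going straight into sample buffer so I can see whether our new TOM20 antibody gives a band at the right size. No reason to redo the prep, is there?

No, there's no reason to redo it. Two extra minutes at 10,000 × g and 4°C is well within the normal range for pelleting mitochondria and won't affect whether TOM20 runs at the right size. Note it in your book and carry on.

Load about 10 µg on a 15% or gradient gel and look for a band at roughly 15 to 16 kDa. It's a small protein, so keep the dye front on the gel and use a 0.2 µm membrane if you have one.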